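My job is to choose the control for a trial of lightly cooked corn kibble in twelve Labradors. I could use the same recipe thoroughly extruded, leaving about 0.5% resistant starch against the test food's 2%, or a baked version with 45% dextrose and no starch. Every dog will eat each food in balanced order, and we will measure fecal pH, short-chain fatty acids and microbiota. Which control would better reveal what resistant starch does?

Variation between dogs is the familiar worry, but each animal is compared with itself, so I can leave that aside. What matters more is that one option achieves a perfect zero by exchanging much of the recipe for something new. A control is only neutral if the material brought in leaves the outcome alone, and large amounts of even an ordinary material may not.

Here the newcomer is dextrose, and at 45% it can cause diarrhea in dogs, probably as water follows sugar into the intestine. The feces can be less acidic, much poorer in fatty acids and microbially quite different. That is just the direction I would predict from removing resistant starch, so I would be inclined to believe it, and might publish the control's illness as the kibble's virtue.

I will take the extruded recipe. The price is a modest contrast, since a fourfold difference at these levels may barely alter total fatty acids or microbiota, and processing will differ too. At least a small result would describe healthy dogs.

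Experience varies among labs, so I won't assume how any of these foods will be tolerated. I will assay the finished batches and run a pilot, aiming for stool scores of 3.5–4 on the scale from 1 (liquid) to 5 (hard). In the trial itself, I will examine scores, fecal dry matter, intake and weight first, and interpret fermentation only if both diets pass.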